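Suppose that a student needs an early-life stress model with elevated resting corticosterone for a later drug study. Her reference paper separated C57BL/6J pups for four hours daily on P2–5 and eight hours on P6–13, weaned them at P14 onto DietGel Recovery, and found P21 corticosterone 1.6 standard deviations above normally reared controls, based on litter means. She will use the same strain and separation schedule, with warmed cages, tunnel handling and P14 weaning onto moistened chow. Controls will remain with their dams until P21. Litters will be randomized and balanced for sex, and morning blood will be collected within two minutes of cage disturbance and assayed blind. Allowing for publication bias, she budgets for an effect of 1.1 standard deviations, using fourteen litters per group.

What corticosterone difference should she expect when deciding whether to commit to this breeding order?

The last separation occurs on P13, but blood is collected on P21. To predict the result, we need to ask what keeps corticosterone high across that gap. A lasting change in the stress axis is one possibility. Another is that something is still stressing the pups on the morning they are sampled.

For those seven days, the reference pups were weaned onto DietGel Recovery. This is a mostly water, low-protein supplement intended for short-term support, and it is not a complete growth diet. A day on it may help a newly weaned pup stay hydrated, whereas a week with little else could leave that pup seriously undernourished. Corticosterone rises during an energy shortage because it helps mobilize fuel. The published difference may therefore reflect ongoing hunger as much as earlier separation. Moistened chow is nutritionally complete, so the student's apparently minor substitution could remove a major cause of the effect. P14 pups may initially struggle to eat it, but their intake should improve well before sampling.

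Several familiar explanations are less troubling. The reference effect used litter means, so it was not inflated by treating siblings as independent. Her rapid morning sampling should limit handling and circadian effects, and randomization, sex balance and blind assays protect the comparison. None of these, however, restores a missing cause.

Nor does reducing 1.6 to 1.1 solve the problem. That discount allows for an exaggerated estimate of the same treatment, while she may be applying a different treatment. Fourteen litters per group gives about 80% power at 1.1 standard deviations, but only about 25% at 0.5, which would require roughly sixty-four litters per group.

She should plan on a small difference, perhaps zero to half a standard deviation, and hold off on the full order. That range is a judgment, and I am more confident that 1.1 is optimistic than I am of any replacement figure. Her next step should be a few litters per group under her own chow protocol, with daily weights and P21 corticosterone. Such a pilot cannot size a modest effect precisely, but if the weaned pups grow well and their hormone levels largely overlap those of controls, she should choose another model for the drug study.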